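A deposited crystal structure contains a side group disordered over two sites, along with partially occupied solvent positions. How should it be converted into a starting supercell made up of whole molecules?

Build an ordered supercell in which each site holds one complete alternative, with the occupancies reproduced across the copies.

1. Read the CIF's occupancies, disorder groups and refinement notes. Check for SQUEEZE or a solvent mask, which means some solvent has no coordinates.
2. Separate the two conformers, expand to P1 and join molecules across cell boundaries. Remove duplicates on special positions.
3. Replicate until every box width exceeds twice the cutoff and the occupancies give nearly whole numbers. For 100 sites at 70:30, use 70 of one conformer and 30 of the other, assigned randomly.
4. Fill the appropriate fraction of solvent sites with whole molecules. Respect correlations: solvent that overlaps one conformer and shares the other's occupancy probably belongs with the latter.
5. Add hydrogens, give both conformers the same atom order and topology, and check charge and close contacts, including periodic ones.
6. Minimize at fixed cell, warm with heavy atoms restrained, then release under anisotropic pressure coupling. Compare the cell with experiment at the measurement temperature.

Make three to five independent arrangements, since the side groups may never interconvert during a run. The major conformer alone is usually adequate if the minor one is below about 10% and unimportant to your question. For periodic DFT, enumerate a few small ordered cells instead.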